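A biochemist would naturally assume that a freshly made protein enters an assay unmodified. Yet the blood cell lysate used to make it can add phosphates. In frog egg extract, that head start lets more molecules reach a protected state, and the protein looks less degradable than it is.

A plant chemist similarly trusts extraction to leave metabolites alone. Without buffer, though, mild acidity converts arogenate to phenylalanine. Plants with plenty of arogenate gain the most, so differences between plant lines are exaggerated.

In each case, a side reaction during preparation gets read as a property of the thing under study.

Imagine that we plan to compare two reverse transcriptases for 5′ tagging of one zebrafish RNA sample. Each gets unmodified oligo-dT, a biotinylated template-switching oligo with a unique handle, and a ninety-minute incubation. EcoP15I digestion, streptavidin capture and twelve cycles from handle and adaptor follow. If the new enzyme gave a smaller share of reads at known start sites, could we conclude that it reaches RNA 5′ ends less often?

We would be crediting a catalyst with only one reaction, when a second could change the tally. The transcriptase stands where the lysate and acid stood, and the primer is the overlooked substrate. Switching at its free 5′ end, a plausible but untested event, would yield amplifiable false tags. If the new enzyme made more of those, its share of true starts would fall, and we might reject it for the wrong reason.

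So we could not conclude that yet. Put 5′ biotin-TEG on the oligo-dT as well as the switching oligo, which, on limited evidence, suppresses primer-containing byproducts. Captured poly(A) ends lack the handle and should not amplify exponentially. Since enzymes may differ, test each with both plain and modified primers at about 1.2 µM. Count primer sequence in either orientation before filtering, and compare start-site shares using the modified primer.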